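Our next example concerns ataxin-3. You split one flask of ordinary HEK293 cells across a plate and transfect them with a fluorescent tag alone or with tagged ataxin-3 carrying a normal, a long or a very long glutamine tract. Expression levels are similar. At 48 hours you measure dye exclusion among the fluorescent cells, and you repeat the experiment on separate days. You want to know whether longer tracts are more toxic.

Can we simply divide by the tag? Think about when that gets us into trouble. It happens when we compare lines that differ in their ability to handle protein, such as a knockout and its rescue. The weaker line may die from the control itself, so its ratio has a smaller denominator and looks deceptively good. In that situation, we first measure every construct against each line's reagent-only wells.

Now look at where our cells came from. They all came from one flask, with no quality control defect. Every construct shares the same denominator, so there is no second line in which it could fall further. Even if the tag carried a small cost, dividing by it could not change the ranking.

So go ahead in the standard way. For each day, divide the viable fraction for each ataxin-3 construct by the viable fraction for the tag. Summarise those ratios across days, with their uncertainty, and compare each expanded tract with the normal one. If survival falls as the tract lengthens, you have evidence of length-dependent toxicity in these cells.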